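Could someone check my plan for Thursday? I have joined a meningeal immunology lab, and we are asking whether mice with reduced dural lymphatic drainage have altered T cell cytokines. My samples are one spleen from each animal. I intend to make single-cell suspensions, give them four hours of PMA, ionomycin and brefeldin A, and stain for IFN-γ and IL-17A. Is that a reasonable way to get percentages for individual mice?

Your cells come from spleen, and that makes your plan the right one. Labmates who measure cytokines in the dura itself may stimulate the membrane whole and digest it later, because its scarce cells are said to survive stimulation poorly once dissociated. That advice rests on slim evidence and is specific to dura. A spleen readily releases millions of lymphocytes, which are routinely stimulated in suspension, whatever has happened to the animal's dural drainage.

Press each spleen through a 70 µm strainer, lyse the red cells, wash and count. Plate equal numbers of live cells in RPMI with 10% serum. Reasonable starting doses are 20 ng/mL PMA and 1 µg/mL ionomycin, with brefeldin A as the manufacturer recommends. After your four hours at 37°C in 5% CO₂, do the live/dead and surface stains, fix, permeabilize and add the cytokine antibodies. Set aside wells with brefeldin A alone to establish background.

If someone later plots your numbers beside results from intact duras, mention in the legend that the organs were stimulated differently.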